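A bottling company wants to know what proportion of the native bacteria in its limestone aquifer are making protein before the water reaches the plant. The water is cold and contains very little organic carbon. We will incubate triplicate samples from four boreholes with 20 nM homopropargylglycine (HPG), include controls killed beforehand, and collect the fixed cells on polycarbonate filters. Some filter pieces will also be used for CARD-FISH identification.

We expect weak labelling, so preparation will be designed to keep dim cells countable. The usual sequence of embedding, staining with standard azide and viewing on the filter could make a living community look largely dormant.

Wedges will be clicked before any agarose touches them, because prior embedding approximately doubles background. We will use 5–10 µM Alexa Fluor 488 picolyl azide in 300 µl of fresh copper mixture for 30 dark minutes at room temperature, since standard azide may reveal only half as many cells. After three water washes and drying, identification wedges will be embedded in 0.1% low-melting agarose and processed for CARD-FISH. All wedges will be dried face down on 3% gelatine-coated slides and peeled off, for roughly threefold lower background.

The endpoint will be the HPG-positive percentage of at least 800 DAPI cells per replicate, at fixed exposure, with under 2% of killed cells passing the threshold.

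These expectations rest on limited marine work. A groundwater pilot will therefore check cell recovery and signal retention through the whole sequence.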